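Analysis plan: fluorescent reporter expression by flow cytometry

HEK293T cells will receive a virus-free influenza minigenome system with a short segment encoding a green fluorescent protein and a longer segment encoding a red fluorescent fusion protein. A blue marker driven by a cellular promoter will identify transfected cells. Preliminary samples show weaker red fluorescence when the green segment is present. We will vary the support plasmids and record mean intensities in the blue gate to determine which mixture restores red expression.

The balance between competing segments and their absolute expression can move in opposite directions. Increasing polymerase without nucleoprotein (NP) may depress the longer reporter while improving its normalised ratio. Our primary outcome will therefore be red intensity in dual-reporter samples divided by the corresponding baseline intensity. Only a reproducible increase will count as rescue.

We will test baseline, added NP, added polymerase and a proportional increase of both, which is our leading candidate. Total DNA and cytometer settings will be fixed. Every condition will include each reporter separately and both combined.

The secondary outcome will be R = (red together / green together) / (red alone / green alone), with values below one favouring green. All four intensities will be reported relative to baseline, because declining red alone can inflate R. We will not interpret R when red approaches autofluorescence.

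Repeats will depend on the blue marker, baseline samples and replicate agreement, and dim red will not itself justify exclusion. Because these expectations derive from one luciferase system, replicated pilots will establish effect sizes.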